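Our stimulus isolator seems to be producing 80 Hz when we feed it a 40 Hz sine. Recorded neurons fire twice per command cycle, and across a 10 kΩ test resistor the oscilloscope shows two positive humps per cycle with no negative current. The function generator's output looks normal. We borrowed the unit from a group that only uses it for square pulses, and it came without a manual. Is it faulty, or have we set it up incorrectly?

Most likely it is working as designed, but is a pulse isolator that cannot reproduce a bipolar sine. Two positive humps mean the command is being full-wave rectified, so your neurons really are receiving 80 Hz plus a DC component.

Look for a bipolar or analog mode, then apply small positive and negative DC commands with the resistor connected. If both produce positive current in every mode, borrow a linear bipolar isolator, such as an A-M Systems 2200 or WPI A395. Suspect a fault only if the manufacturer confirms that yours should reverse polarity.

Keep it off tissue meanwhile, since net DC can damage tissue and electrodes, and repeat the affected recordings. Check the replacement first: 100 µA peak through 10 kΩ should give ±1 V at 40 Hz, centered on zero.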